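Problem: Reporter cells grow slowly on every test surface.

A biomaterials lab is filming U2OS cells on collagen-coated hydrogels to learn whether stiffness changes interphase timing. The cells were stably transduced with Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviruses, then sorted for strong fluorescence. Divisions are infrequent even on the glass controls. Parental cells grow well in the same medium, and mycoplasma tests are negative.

Rebuild the line from an SLBP plasmid lacking H1-Maroon1. Confirm the EcoRI sites, excise the fragment, close the backbone and sequence it before packaging. Sustained expression of this histone can impair U2OS proliferation, so re-sorting the old culture leaves a possible cause in place. Three reporters still identify G1, S and G2.

In the new sort, omit Geminin-low cells at the top of both Cdt1 and SLBP, because that brightness often marks quiescence or senescence.

This diagnosis rests on little evidence. Test it by growing old, rebuilt and parental cells side by side.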